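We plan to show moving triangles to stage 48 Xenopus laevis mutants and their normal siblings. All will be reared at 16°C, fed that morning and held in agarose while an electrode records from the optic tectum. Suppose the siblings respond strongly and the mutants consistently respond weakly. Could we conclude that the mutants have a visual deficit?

**Best answer.** A missing response can mislead when it depends on something besides the ability being tested. Moving patterns and a morning meal bring one such case to mind. In the pattern-following assay, tadpoles must swim to be scored, and satiety probably keeps many sighted ones still. That is why they are fasted for about 24 hours beforehand.

For that error to arise, though, swimming must lie between seeing and the measurement. Your animals are immobilised, and you record directly from a visual centre of the brain, so reluctance to swim cannot remove anyone from the count.

With comparable recording quality, the result would support a defect in the pathway from eye to tectum. Feed both groups as planned and make the recordings.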